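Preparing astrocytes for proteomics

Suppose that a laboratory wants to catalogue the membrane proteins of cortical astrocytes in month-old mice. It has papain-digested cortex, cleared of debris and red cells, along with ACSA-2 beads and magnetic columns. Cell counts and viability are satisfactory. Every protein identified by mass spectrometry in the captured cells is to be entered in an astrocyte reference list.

The customary route is direct ACSA-2 capture, but roughly a third of the captured cells can be O4-positive oligodendroglia, whose proteins would enter the list. They survive debris removal, and some probably carry the bead's target, ATP1B2. Removing them first can lift astrocyte purity from around 60% to around 85%.

For up to ten million cells, work in cold PBS with 0.5% BSA. Block Fc receptors for 10 minutes, then incubate for 15 minutes with anti-O4 beads at the manufacturer's dose. Wash, load in 500 µL onto a rinsed MS column on the magnet, and collect the flow-through with three 500 µL washes. Only then label these unbound cells, using 10 µL ACSA-2 beads in 100 µL total for 15 minutes. Wash and select over two fresh columns in succession.

The purity estimates rest on little evidence, so process half a suspension each way and compare ACSA-2 staining, O4 staining, viability and yield. Some oligodendroglia will remain, and microglia are not depleted, so their characteristic proteins need independent localization before being listed.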